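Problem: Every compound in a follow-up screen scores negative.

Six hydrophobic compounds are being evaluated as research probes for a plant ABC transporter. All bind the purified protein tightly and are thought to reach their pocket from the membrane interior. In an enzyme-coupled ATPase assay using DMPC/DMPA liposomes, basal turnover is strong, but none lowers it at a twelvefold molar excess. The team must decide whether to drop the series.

Labeling these compounds inactive could throw away real inhibitors. Strong turnover says little about drug access: DMPC/DMPA may hinder penetration, and effective doses can be around thirtyfold higher than in POPE/POPG. Negative wells are therefore unsurprising at this excess.

Rescreen in both the current lipids and a blend modeled on the transporter's home membrane. Hold lipid per protein and preincubation constant, cover 1 to at least 300 equivalents, and give each blend its own solvent control. Advance compounds that inhibit at low loading. The shift is unverified for plant membranes, so measure it.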